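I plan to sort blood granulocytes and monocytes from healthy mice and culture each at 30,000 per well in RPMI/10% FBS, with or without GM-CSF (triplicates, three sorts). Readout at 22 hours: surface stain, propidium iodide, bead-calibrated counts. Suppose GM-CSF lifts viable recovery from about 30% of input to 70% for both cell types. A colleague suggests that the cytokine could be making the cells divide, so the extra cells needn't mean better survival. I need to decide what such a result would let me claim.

Counting live cells measures survival only when the cells aren't multiplying, so your colleague is testing the right assumption. It would fail with marrow progenitors or a cell line, where GM-CSF readily drives division. Circulating granulocytes from healthy mice, however, are essentially postmitotic. Blood monocytes are mostly out of cycle, and although some can proliferate with growth factors, that generally takes days.

Your result would mean about 21,000 live cells against 9,000. With survival unchanged, every one of those 9,000 would have to divide, and some twice, within 22 hours. Mature granulocytes cannot do that, and a small cycling monocyte subset would fall far short. Even 1% progenitor contamination doubling twice would add only about 900 cells to a gap of 12,000.

Bead counting also assumes that the cells come out of the well, and monocytes stick. But GM-CSF tends to increase adhesion, which would understate its benefit. Harvest with cold EDTA and check that the wells are empty under both conditions.

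You could claim that GM-CSF promotes survival of both populations over 22 hours in culture, raising viable recovery from about 30% to 70%. Division is not a credible explanation for an effect that large and that early. Define viable as propidium iodide-negative, since that includes early apoptotic cells, and keep the claim to this time window. An EdU label would answer a persistent reviewer about the monocytes, but the conclusion doesn't depend on it.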